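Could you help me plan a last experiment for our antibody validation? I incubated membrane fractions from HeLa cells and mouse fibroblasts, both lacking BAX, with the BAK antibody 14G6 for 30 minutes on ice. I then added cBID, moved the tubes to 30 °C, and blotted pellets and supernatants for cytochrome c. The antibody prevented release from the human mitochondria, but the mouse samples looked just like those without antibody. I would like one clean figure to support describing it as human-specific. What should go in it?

Hold off on that description until you have let the antibody bind at 30 °C before adding cBID. An ortholog that binds slowly can remain mostly unbound on ice. Your tubes warm up only once cBID is present, so binding must race against activation, which can destroy the epitope, and released cytochrome c cannot be put back. The human control shows that the antibody works, but not that your conditions suit mouse BAK.

1. Split each species' membranes into two sets. Pre-incubate one on ice and the other at 30 °C for 30 minutes, with 5 µg antibody per 50 µL (0.1 mg/mL). This is a starting point that you may need to adjust. Prepare matching tubes without antibody.
2. Take an aliquot after each pre-incubation and check binding by native gel shift.
3. Only then add cBID, and run the release assay as before.
4. Include equally warmed tubes without cBID, with and without antibody. Heat can itself activate BAK, as it does at 43 °C. If your membranes leak at 30 °C, this approach is unsuitable for them.
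5. Compare the gel with the blots. If cold was the obstacle, mouse binding and inhibition should improve together.
6. If protection is partial, lengthen the pre-incubation until binding plateaus, then raise the concentration. With antibody in excess, equilibrium occupancy is C/(C + KD), where C is the concentration of binding sites. Reaching 95% of that takes about 3/(kon × C + koff), and waiting cannot raise the ceiling. Constants from soluble protein at 25 °C are rough guides for membranes and do not apply on ice.
7. State the pre-incubation conditions with your conclusion. Your present mouse result is inconclusive.

A loop that must move to admit the antibody may be held more tightly in mouse BAK. That explanation is unproven, but your comparison does not depend on it.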